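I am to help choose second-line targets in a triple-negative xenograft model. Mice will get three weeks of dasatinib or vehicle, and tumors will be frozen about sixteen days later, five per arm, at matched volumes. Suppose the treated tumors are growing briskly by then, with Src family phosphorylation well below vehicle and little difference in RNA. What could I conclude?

Tumor size would be the first objection, but the volumes will be matched. What bothers me more is reading a sample taken after prolonged treatment as the tumor's settled state. Blood can be free of a drug long before tissue recovers. I might announce that we had selected a permanently Src-independent population, and drop that pathway from our list, when I was seeing an ordinary aftereffect of dosing.

Weeks of dasatinib can leave these kinases, their substrates and other targets underphosphorylated for one to three weeks. This occurs in responding and regrowing tumors alike, and without a shared RNA response. The evidence is slim, and drug retention, adaptation and altered cell composition all remain possible. I could conclude that suppression persists, but could not say why, or whether growth depends on Src.

I will check whether tensin, DDR1 and ephrin receptor sites are down too, as a dasatinib footprint predicts, and whether protein abundance or immune content accounts for it. Before calling the change lasting, I will need timed collections with drug measurements in the tumors themselves.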